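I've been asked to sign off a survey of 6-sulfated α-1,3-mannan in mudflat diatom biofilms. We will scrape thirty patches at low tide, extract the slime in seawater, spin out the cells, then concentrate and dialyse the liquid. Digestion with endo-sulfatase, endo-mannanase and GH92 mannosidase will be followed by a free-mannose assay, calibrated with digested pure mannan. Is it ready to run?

I notice that nothing separates the target from other molecules of its size. Whatever follows a sample that far can spoil detection while leaving the calibrant untouched. I remember that blood culture DNA can kill sequencing nanopores after a step meant to improve it, probably because contaminants come through.

My enzymes would meet all the slime's soluble polymers. Culture exudate can inactivate them entirely, possibly through other sulfated glycans. I can only suspect that biofilm does too, but we might map false absences across the flat.

It isn't ready. I'll add anion exchange, collecting steps including 1.35 and 2.5 M NaCl, and desalt the mannose-rich fractions identified by acid hydrolysis. I'll also add an exo-acting sulfatase, because the digest otherwise stops mostly at mannose-6-sulfate. In a pilot, I'll spike crude extract, purified extract and buffer equally. Adequately purified extract should gain as much signal as buffer. Until it does, negatives stay inconclusive.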